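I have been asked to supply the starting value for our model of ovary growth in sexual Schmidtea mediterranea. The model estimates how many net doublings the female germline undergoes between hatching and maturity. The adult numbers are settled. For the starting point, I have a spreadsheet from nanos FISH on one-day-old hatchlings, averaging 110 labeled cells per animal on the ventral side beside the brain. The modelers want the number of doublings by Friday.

That baseline needs correcting first. Roughly 60% of nanos-positive cells there lack piwi-1 and are probably somatic, although their identity is unconfirmed. Including them inflates the starting population about 2.5-fold and hides about 1.3 doublings.

For Friday, I will use 110 × 0.4 = 44 cells and report log2(adult count/44) as an estimate. The factor rests on limited evidence, so I will check it by staining age-matched hatchlings and counting nuclei surrounded by both nanos and piwi-1. Substituting klf4l would miss nearly half the female germ cells.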